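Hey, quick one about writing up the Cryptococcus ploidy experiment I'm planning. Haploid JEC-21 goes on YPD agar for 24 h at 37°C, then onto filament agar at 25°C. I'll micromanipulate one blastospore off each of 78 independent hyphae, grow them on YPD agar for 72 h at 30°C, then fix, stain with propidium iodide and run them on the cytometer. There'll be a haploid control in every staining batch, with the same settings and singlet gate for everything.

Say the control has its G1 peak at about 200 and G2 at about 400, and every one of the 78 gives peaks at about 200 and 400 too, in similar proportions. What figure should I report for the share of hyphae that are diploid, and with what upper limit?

Let's start with what a diploid would look like. With haploid peaks at 200 and 400, we'd expect diploid peaks at 400 and 800. Propidium iodide ploidy calls rely on separate, uninucleate cells with a recognisable G1 population. Cryptococcus can clump or linger in G2, but we're measuring outgrown yeast with a singlet gate and a matched control, and every isolate has the 200 peak in the usual proportion. So these cultures are haploid.

Next we ask whether a colony represents its hypha. A blastospore buds off mitotically, so it should inherit the ploidy of the hyphal nucleus. A basidiospore would mislead us because it follows meiosis, and a dikaryon could bud off haploid cells, but we're picking blastospores from the monokaryotic filaments of a single strain.

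Could diploids revert during the 72 hours? They would have to lose a whole chromosome set and be almost entirely replaced within the colony. Cryptococcus diploids are generally stable enough to propagate as yeast on YPD, and occasional chromosome loss would leave mixed or intermediate profiles. Clean haploid profiles throughout make that explanation unlikely.

So we report 0 of 78, or 0% diploid, with an exact one-sided 95% upper limit of 3.8%, from 1 − 0.05^(1/78). If we use a two-sided 95% interval, it is 0 to 4.6%, and we should say which we chose. We describe this as hyphal ploidy inferred from blastospore-derived colonies under these conditions, which leaves open whether diploidisation happens later in the basidium.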